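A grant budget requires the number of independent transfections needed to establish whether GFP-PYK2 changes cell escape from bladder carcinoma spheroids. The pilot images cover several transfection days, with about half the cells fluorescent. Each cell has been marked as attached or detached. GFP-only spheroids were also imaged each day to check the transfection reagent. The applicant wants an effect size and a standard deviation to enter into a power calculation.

The replicate number depends on which difference is being estimated, so begin with how the counts arise.

1. Each spheroid contains a fraction f of positive cells. If positives detach with probability p and negatives with probability n, the total detached fraction is D = fp + (1 − f)n.

2. Write p₀ and n₀ for the probabilities in GFP-only spheroids. With the transgene, they become p₀ + a and n₀ + b. The term b is needed because negative cells touch expressing cells and share their matrix and medium.

3. At matched f and spheroid size, subtraction gives the overall effect, Δ = fa + (1 − f)b.

4. Comparing positives with negatives inside the test spheroids instead gives (p₀ − n₀) + a − b. Even with equal baselines, this is negative whenever b exceeds a. A construct that increases escape in both groups can therefore appear to reduce it. More replicates would only make that mistaken conclusion look more certain.

5. Use the GFP-only images as the baseline, after checking that size and efficiency match. For each pilot day, calculate detached divided by counted for all cells, positives and negatives. Subtract the corresponding control fractions to estimate Δ, a and b.

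6. Take the standard deviation s of the daily Δ values, and choose the smallest overall change δ worth detecting. Cells from one transfection do not count as independent replicates.

7. For 80% power at a two-sided 5% level, start with N ≈ 7.85 × (s/δ)² pairs of test and control transfections. Refine this with a paired t calculation, since the approximation runs low at small N. A small pilot also leaves s uncertain, so try larger values.

Budget for Δ as the primary outcome, with a and b showing where it arises. Attributing b to neighbors will also require mixing labeled, never-transfected cells with each kind of transfectant, because apparent negatives may have lost the transgene.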